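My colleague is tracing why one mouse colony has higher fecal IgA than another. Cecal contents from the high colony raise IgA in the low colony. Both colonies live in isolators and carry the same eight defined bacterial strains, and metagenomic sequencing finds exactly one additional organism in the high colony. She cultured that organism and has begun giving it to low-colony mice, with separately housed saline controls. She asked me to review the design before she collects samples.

Her choice of recipients is sound. I checked whether the isolate could need a partner that these mice lack. That is a real concern when colonies have different, complex communities, because whole contents can succeed in other-vendor or germ-free mice by bringing the partners along. Screening then belongs in affected-colony mice whose trait has been removed with an antibiotic, compared with untreated and antibiotic-only colony mates.

Here, the recipients already carry all eight of the other strains found in the donors. Adding her isolate recreates the donor's full membership, so every possible bacterial partner is available. Antibiotic treatment would only disturb a suitable background.

She should continue as planned. She should confirm that the isolate establishes, use several cages per group, and compare IgA with the saline controls after the interval that worked for cecal transfer. Age-matched high-colony mice will show how complete the effect is. A rise would support the conclusion that the isolate increases IgA within this defined community.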